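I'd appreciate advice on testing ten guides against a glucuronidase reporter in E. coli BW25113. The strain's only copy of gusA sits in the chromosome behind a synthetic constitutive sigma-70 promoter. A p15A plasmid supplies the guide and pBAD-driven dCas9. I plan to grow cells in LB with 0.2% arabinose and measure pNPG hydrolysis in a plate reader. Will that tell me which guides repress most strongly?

Yes, ordinary induction suits this strain. Arabinose causes trouble when gusA is under its native, catabolite-sensitive promoter. There, 0.2% can lower activity without any guide and squeeze out the differences you hope to measure, so one starts without arabinose and lets leaky dCas9 expression do the work. Your reporter uses a synthetic constitutive promoter, which lacks that carbon-source regulation.

Dilute overnight cultures into selective LB with 0.2% arabinose, and include a no-guide strain in the same medium. You need no glucuronide during growth, since the reporter is already on. Allow enough doublings for existing enzyme to be diluted, diluting the cultures again if necessary, and harvest them at similar densities.

Wash the cells, record OD600, and permeabilize them. Add pNPG and follow absorbance at 405 nm at 37°C. Divide each linear slope by cell volume and OD600, then calculate knockdown as the no-guide value over the guide value. Rank the guides using replicate cultures started from separate colonies.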